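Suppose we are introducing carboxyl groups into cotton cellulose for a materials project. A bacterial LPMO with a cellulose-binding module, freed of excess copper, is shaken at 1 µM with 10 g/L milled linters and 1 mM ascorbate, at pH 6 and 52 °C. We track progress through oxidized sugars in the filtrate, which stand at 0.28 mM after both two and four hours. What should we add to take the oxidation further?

Start from how product arises. Cleavage requires active enzyme, accessible cellulose and reductant. Losing any one flattens the curve, so a plateau cannot identify which was lost.

Each cleavage costs about one ascorbate. If A is starting ascorbate, P is soluble oxidized product, f is the fraction of product released from the fibres, and W is ascorbate lost to side reactions, then:

Remaining ascorbate ≈ A − P/f − W.

Thus P/A near one implies exhaustion. Ours is 0.28. If f is 0.9, up to about 0.7 mM remains, and if f is 0.5, up to about 0.4 mm of the original 1 mM remains. Since f and W are unknown, this only shows that reductant could be left.

Now consider the enzyme. It can fail far below its melting temperature, probably by oxidizing itself, while usable ascorbate survives four hours of warm shaking. Ascorbate also drives hydrogen peroxide formation, and excess peroxide damages LPMOs. Replenishing both ingredients can therefore give less product than replacing only the enzyme. That mechanism is inferred, and the evidence covers few enzymes, so we must vary the ingredients separately on our cotton.

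1. With the plateau confirmed at two times, divide the well-mixed suspension into five portions.
2. Leave one untouched. Give the others copper-loaded enzyme, ascorbate, enzyme with ascorbate, or linters with ascorbate, all at their starting doses.
3. Incubate as before for about 20 hours, then filter.
4. Digest the filtrates with endoglucanase and quantify oxidized dimers and trimers chromatographically.
5. Calculate gain = measured concentration × (volume after addition / volume before addition) − control concentration.

A gain from enzyme alone means that both reductant and substrate remained. If the enzyme-free additions also give nothing, inactivation explains the plateau. We then continue with 1 µM fresh enzyme, including ascorbate only if the pair gave a larger gain. Because every round draws down the reductant, we repeat the test before dosing again.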